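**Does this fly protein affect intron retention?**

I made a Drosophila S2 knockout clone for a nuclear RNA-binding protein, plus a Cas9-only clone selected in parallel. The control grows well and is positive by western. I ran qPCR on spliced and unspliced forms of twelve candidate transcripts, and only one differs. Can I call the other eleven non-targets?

**Best answer:** A knockout comparison reveals only what the amount of protein in your control can do. Selected clones sometimes make far less than their parent line, though how often is unknown. A little protein could give you a band and one sensitive target while leaving the rest unaffected.

Blot your control beside serial dilutions of parental S2 lysate, with a loading marker. If it is low, pick a clone near the parental level. Then remeasure spliced/(spliced + unspliced), including parental cells. Until then, those eleven remain unresolved.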